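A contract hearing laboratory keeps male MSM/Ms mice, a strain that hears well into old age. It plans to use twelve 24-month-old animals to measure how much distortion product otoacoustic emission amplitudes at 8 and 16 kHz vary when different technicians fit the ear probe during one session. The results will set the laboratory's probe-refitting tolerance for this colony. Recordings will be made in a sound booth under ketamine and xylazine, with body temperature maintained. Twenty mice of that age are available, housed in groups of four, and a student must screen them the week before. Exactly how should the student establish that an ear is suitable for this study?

The strain's reputation makes it likely that enough ears will qualify, but it certifies none of them. At 24 months an individual may have wax, middle ear fluid or some outer hair cell loss, and group-housed males may have bite wounds that distort the canal entrance. These matter because debris shifted by successive insertions would be scored as technician variability. Otoscopy catches most such trouble, although a clean eardrum says nothing about the cochlea.

The emission itself therefore has to be measured, and mere detection is too weak a standard. A response 6 dB above the noise fluctuates appreciably with the probe untouched, and a poorer fit could bury it altogether. At 20 dB above the noise, that contribution is roughly a decibel or less. The margin needs checking at both frequencies, since mouse emissions are usually weaker at 8 kHz.

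I see no case for adding brainstem responses or tympanometry. Neural loss with intact outer hair cells would hardly affect this endpoint, and a conductive loss serious enough to matter attenuates both the stimulus and the returning emission. Shared cages are also of little consequence when the comparisons are within one ear and one session. A week allows ample recovery from screening anaesthesia, with little further ageing.

The student could do real damage by choosing ears that repeat well across refits, or simply taking the twelve strongest. The former selects on the outcome, and either could yield a tolerance too tight for the colony. A fixed pass mark avoids ranking.

Under the study's anaesthesia, warming and booth conditions, accept an ear if otoscopy shows a clear canal and normal eardrum, and a calibrated, sealed recording at the study's stimulus levels gives emissions at least 20 dB above noise at both 8 and 16 kHz. Draw twelve mice at random from those passing, using one qualifying ear each. I am confident this ordinary screen is sufficient.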